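A cancer biologist who grows cells on fluorescent gelatin naturally assumes that every dark patch has been digested. However, lowering the signalling enzyme Pyk2 can make brain tumour cells fold and tear the coating, probably because they pull harder. Counting those gaps exaggerates digestion.

A pathologist may likewise take a hole in a tissue section for an absorbed implant. But slices of crosslinked silica aerogel, a rigid porous material, readily float off common adhesive slides during staining, possibly through poor contact. Coating the glass with egg albumin helps retain them.

In each case, material is physically removed, and its absence is credited to biology.

**Exercise**

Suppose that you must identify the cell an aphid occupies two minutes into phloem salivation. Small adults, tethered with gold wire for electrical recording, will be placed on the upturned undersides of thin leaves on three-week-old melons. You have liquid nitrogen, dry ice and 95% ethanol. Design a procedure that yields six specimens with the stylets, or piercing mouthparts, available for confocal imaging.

**Solution**

The evidence is the position of a precariously attached object that must undergo treatment with a liquid. If the resulting force exceeds its hold, the microscope will show an altered specimen.

The aphid is the counterpart of the gelatin and the implant slice, and poured nitrogen is the counterpart of the pulling cells and staining baths. A direct hit tends to remove insect and stylets together, leaving a penetrated cell unmarked. No slide coating can help here, so the force must be kept off the insect.

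Pour on the face opposite the aphid. Attach leaf and tether to the same rotatable holder, let the aphid grip, and turn it to hang underneath. At the chosen moment, pour from above while recording, then immediately add powdered dry ice. Keep the leaf in the ethanol at −78.5 °C for at least two days and at −20 °C for at least one, then warm it slowly. In practice, stylets remain in one attempt out of two or three, so schedule 12 to 18 freezes, plus a margin for dissection.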